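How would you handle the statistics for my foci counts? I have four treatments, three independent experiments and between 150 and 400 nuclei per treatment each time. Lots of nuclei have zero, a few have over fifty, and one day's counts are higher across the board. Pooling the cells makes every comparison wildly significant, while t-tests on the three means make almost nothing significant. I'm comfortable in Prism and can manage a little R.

I'd calculate the mean foci per nucleus for each treatment in each experiment, log-transform those twelve values, and run a repeated-measures one-way ANOVA matched by experiment. Pooling treats nuclei as independent replicates, which exaggerates significance, while unpaired t-tests let the high day swamp the treatment effect. Matching removes that shift, and logs suit a day effect that multiplies the counts.

In Prism, use a Column table with four treatment columns and three experiment rows. Assume sphericity, since three experiments cannot usefully estimate departures from it. Follow with Dunnett's test against the control, or Šidák's for a few planned pairs, and back-transform the differences to report fold changes with 95% confidence intervals. Taking logs after averaging avoids trouble with zero-count nuclei. Avoid Wilcoxon tests, which cannot reach significance with three pairs.

If you want to model individual nuclei, use a negative binomial mixed model in R with glmmTMB:

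`glmmTMB(foci ~ treatment + experiment + (1|experiment:treatment), family = nbinom2, data = d)`

Make both predictors factors and keep the random term, which stops nuclei being counted as independent replicates. The negative binomial often accommodates both the zeros and the long tail, which you can check with DHARMa. Its p-values can be optimistic with only twelve samples, so I'd keep the ANOVA as the main analysis.

If only a subpopulation responds, the fraction of positive nuclei may be more meaningful. Fix a threshold beforehand, such as five foci, and analyse the logit-transformed fractions with the same matching. Look at the images of nuclei with over fifty foci too, since they may be in S phase, dying or poorly segmented, and apply any exclusion rule blind.

Plot the nuclei faintly, with experiment means overlaid and coloured by day. If the intervals remain too wide, plan a fixed number of extra experiments, which will help far more than counting extra nuclei.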